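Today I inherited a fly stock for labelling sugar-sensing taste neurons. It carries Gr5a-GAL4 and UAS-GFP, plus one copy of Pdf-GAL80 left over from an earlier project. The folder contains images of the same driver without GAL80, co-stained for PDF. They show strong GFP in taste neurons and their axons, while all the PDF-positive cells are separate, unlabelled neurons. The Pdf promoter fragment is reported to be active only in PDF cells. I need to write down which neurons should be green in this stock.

GAL80 represses only by binding GAL4 within the same cell. Where both are made, a strong driver can outrun it, so fewer cells may go dark than the promoter's pattern or the native protein suggests.

That requires an overlap, and these images show none. The driver is not active in PDF cells, so there is nothing there to escape, and the taste neurons lie outside the GAL80 pattern. Ordinary subtraction therefore removes no cells. I will record the full Gr5a-GAL4 pattern as the expected labelling and use the stock as planned.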